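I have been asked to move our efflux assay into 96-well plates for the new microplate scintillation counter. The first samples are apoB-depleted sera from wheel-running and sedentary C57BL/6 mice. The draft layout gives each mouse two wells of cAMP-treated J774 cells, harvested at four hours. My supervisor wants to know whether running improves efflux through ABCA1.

Ordinarily I would compare the stimulated wells and call that ABCA1, but with these sera I would mostly be comparing other pathways. My instincts come from human samples. For mice, I should picture a total of 10-12% containing perhaps one point of ABCA1, anywhere from none to two. A new counter won't enlarge that share.

So I need to redraw the plate. Each mouse gets at least three wells pretreated with 0.3 mM cpt-cAMP for 16-18 hours and three without. I'll calculate the percentage of each well's total counts in the medium, take off the corresponding serum-free blank, and subtract unstimulated from stimulated.

Can I resolve one point? If well standard deviations are 0.5, my standard error is sqrt(0.25/3 + 0.25/3), about 0.4. That is uncomfortably large, and smaller wells may be noisier. I'll run a pilot to set replication and check the one-point guess, which has little evidence behind it.

I'll also reserve wells for lipid-free apoA-I to verify induction, keep any negative differences, and count mice as my replicates.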